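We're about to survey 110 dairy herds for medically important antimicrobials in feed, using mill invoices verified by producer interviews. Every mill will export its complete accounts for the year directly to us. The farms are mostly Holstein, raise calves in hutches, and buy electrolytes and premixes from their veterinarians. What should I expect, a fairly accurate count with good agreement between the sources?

Most people would worry about mislaid invoices, but complete exports from the mills dispose of that.

I'd look instead at whether your verification can catch what your first source misses. If both stumble over the same cases, they will endorse each other's errors. On protein blots, two suppliers' antibodies can highlight the same wrong band, probably because they recognise overlapping regions and share a cross-reaction.

Your common weak point is the premix bought at the clinic. No mill export contains it, and producers can fail to mention it, possibly because it was fed only briefly during an outbreak. Such a herd gets recorded as a nonuser twice.

So expect excellent agreement and an undercount. You could miss something like half the users, although that estimate comes from sparse evidence. Ask every practice for its sales and prescriptions, handwritten ones included, and check those sales before calling any prescription unfilled. Add an interview question about veterinarian-supplied products mixed into feed or milk. Until the veterinary records are matched, put "at least" before your number.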